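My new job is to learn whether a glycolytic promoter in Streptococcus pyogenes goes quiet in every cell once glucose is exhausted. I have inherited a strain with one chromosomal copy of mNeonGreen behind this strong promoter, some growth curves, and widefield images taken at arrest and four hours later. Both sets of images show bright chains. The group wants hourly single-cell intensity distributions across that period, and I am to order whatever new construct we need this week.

Untagged mNeonGreen lingers long after synthesis ends, so I need a degradation tag. My E. coli habit would be ssrA with the ASV ending, but in S. pyogenes that leaves a single-copy reporter almost invisible. I cannot watch cells dim if I can barely see them to begin with.

I will order codon-optimized mNeonGreen followed by the species' own full ssrA tag, with its last three residues changed to LDD. Although often treated as non-degradable, LDD should lose about half its signal in three hours here, while starting only slightly dimmer than untagged protein.

Untagged and promoterless controls go at the same site. Using RPMI-based defined medium, a 100× objective and roughly 300 ms exposures, I will first confirm that growing cells clearly exceed background. This matters because the evidence for LDD covers just one strain and promoter.

Then I will block translation with 100 µg/mL spectinomycin, if our strain is susceptible, alongside a water control. Background-subtracted readings give k = −ln(F(t)/F(0))/t. I will repeat the block at arrest before calling any bright cell active.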